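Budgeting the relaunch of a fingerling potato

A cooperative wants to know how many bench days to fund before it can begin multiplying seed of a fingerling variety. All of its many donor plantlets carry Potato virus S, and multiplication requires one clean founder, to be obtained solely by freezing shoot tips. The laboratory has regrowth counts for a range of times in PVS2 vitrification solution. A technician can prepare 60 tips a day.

Budgeting from peak regrowth would fund too few days and probably deliver only infected plants. A useful tip must both regrow, with probability r, and then prove clean, with probability c. Expect c near zero unless freezing follows PVS2 exposure prolonged until r is about 3–5%; lowering r by shortening exposure does not help. All n tips fail with probability (1−rc)^n, so 95% success requires n = ln(0.05)/ln(1−rc). Assuming rc = 1/60 gives roughly 180 tips, or three cutting days. Evidence is sparse, so fund extra tips, an exposure pilot and repeated virus testing.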